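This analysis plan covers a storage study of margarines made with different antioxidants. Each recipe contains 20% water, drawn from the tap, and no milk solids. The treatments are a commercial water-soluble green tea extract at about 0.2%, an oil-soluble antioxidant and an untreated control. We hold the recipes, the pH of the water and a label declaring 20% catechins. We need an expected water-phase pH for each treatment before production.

We will base the prediction on the whole tea powder. Catechin pKa values near 8 suggest pH 6 to 7, but that can be two or more units too high. The remaining 80% may include acid added to stabilise the catechins, enough to exhaust the water's bicarbonate.

Dividing dose by water fraction gives about 10 g/L, for which we provisionally expect a pH a little above 4. The oil-soluble treatment should match the control. The tea estimate rests on one product, whose acidification is unconfirmed, so we will check the specification for acidulants, carriers and solution pH. We will then measure our lot at 10 g/L in process water before fixing limits.

Finished margarines will be melted at 80 °C until they separate. The water will be drawn off and read at room temperature beside that of the untreated control.

We will also add an extract-free control acidified to the tea treatment's pH. Acidity alters metal solubility and catechin stability, so its effects could otherwise be mistaken for antioxidant action.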